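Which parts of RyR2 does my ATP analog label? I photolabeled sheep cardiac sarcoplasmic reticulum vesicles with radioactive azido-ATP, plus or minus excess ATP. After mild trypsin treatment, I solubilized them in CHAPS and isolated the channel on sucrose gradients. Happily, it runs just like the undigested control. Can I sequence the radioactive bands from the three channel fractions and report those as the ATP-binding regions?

You cut before solubilizing and fractionating, which gives severed domains a chance to leave. A heavily labeled one could remain near the top while the channel sediments almost normally. Support for this is limited, so test it. Examine label and protein on gels of all fractions, including the pellet, and sequence every ATP-competable band. The calcium pump also binds ATP, so competition alone cannot tell its fragments from yours. Then label and digest purified RyR2 and load it directly. Any labeled bands your three fractions lack point to regions you may have missed.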